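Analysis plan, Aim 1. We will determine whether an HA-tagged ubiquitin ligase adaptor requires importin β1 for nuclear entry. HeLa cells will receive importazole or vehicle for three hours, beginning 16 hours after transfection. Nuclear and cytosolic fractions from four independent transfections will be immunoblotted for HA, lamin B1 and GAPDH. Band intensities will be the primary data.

The customary analysis looks for nuclear loss with cytosolic gain, which assumes a constant amount of protein. Importazole can reduce transiently expressed protein within this window, so both bands may fade during a real import block.

We will therefore treat a non-nuclear HA construct with the same promoter in parallel. Its cytosolic change will estimate the general decline, and its nuclear signal will define background. After confirming fraction purity with both markers, we will compute N (nuclear HA/lamin B1), C (cytosolic HA/GAPDH) and, for each transfection, R = (N_drug/N_vehicle)/(C_drug/C_vehicle).

We will claim import dependence only if nuclear loss exceeds the general decline, R is consistently below one, and the control lacks a comparable nuclear loss. Proportionally equal losses will be read as reduced abundance. Nuclear bands near background will not be scored.

Because the decline varies between laboratories and the control may not track the adaptor, we will compare drug and vehicle whole lysates for both constructs. A steep drop will prompt viability testing and milder treatment.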